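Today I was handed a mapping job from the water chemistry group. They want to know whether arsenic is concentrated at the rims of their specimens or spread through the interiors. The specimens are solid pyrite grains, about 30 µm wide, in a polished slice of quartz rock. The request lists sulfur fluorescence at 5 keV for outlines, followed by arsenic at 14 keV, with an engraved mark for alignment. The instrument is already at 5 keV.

I pause over the sequence because I would reverse it for fixed, dried cells. Those can shrink during a 5 keV map, so a surface label measured afterwards appears to lie within the old outline, however well the substrate mark lines up. That observation is only qualitative and has not held in every lab, so with cells I would check by scanning a spare twice.

These specimens, though, are pyrite crystals held in quartz. They contain no dried biological material to contract, and an ordinary mapping exposure will not pull their edges inward by anything I could resolve. What I do expect is a small beam offset on changing energy, and perhaps some stage drift. The engraved mark handles both.

I will therefore follow the request as written. I will take sulfur now, move to 14 keV, refocus, and take arsenic, including the mark each time. Then I will fit the spectra, register the pairs, and plot arsenic against distance from each grain's edge. Reversing the order would only cost an extra energy change.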